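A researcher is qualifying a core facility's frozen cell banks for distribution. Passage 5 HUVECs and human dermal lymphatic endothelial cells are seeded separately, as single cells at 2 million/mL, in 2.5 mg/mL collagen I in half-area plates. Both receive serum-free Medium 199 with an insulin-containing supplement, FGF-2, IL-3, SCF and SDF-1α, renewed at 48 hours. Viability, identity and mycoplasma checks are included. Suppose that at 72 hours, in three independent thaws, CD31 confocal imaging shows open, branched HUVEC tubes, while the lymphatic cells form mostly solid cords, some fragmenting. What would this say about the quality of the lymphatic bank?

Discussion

The first step is to establish what the HUVEC result controls for. Open, branched tubes show that the collagen, medium and imaging can support and reveal lumen formation. A bad gel or inadequate optical resolution is therefore an unlikely explanation for the solid cords. Three independent thaws also make a handling accident improbable, although an unsuitable assay would fail just as reproducibly as a poor bank.

Next comes the condition of the cells. Passage 5 is ordinarily within the working range for dermal lymphatic endothelium, so age alone is a weak explanation. Gross freezing damage, misidentification and mycoplasma have their own checks. Assuming those pass, a subtle functional defect remains possible, but inferring one requires knowing that healthy lymphatic cells would form tubes under these conditions.

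That expectation has not been established. The serum-free combination of SCF, IL-3, SDF-1α, FGF-2 and insulin was worked out for blood vascular endothelium, chiefly HUVECs. Lymphatic cells rely heavily on VEGF-C signalling through VEGFR-3 for survival and morphogenesis, and this medium supplies no VEGF-C, serum or supporting cells. FGF-2 and insulin may sustain some elongation and contact without supporting stable lumens. Solid cords that begin fragmenting by 72 hours are thus a plausible response from perfectly good cells, and the HUVECs cannot serve as a positive control for their requirements.

The result would therefore leave the quality of the lymphatic bank undetermined and would not justify rejecting it. That conclusion is firm, while missing VEGF-C is only the leading candidate for the cause. The lymphatic functional test should be repeated in VEGF-C-supplemented medium, beside a known good lymphatic lot at similar passage. Only a failure under conditions where that reference lot forms tubes should count against the bank.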